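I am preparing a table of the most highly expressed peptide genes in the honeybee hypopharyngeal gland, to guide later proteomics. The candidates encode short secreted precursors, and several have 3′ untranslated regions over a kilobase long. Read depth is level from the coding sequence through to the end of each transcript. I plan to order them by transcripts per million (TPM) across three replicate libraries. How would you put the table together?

Go ahead with TPM. The time to question it for short peptide genes is when a long 3′ untranslated region is covered far more deeply than the coding sequence, as happens in a pair of ant venom genes. Those extra reads can put a gene near the top although its peptide is scarce. Your depth is level across both regions, so there is no excess to raise anyone's rank. Length alone does no harm, because TPM already adjusts for it. Restricting the count to coding sequence would give about the same order from fewer reads.

Quantify all three libraries against the same reference with the same settings. Sum isoform TPMs for each gene, check that the replicates agree, and sort by the mean. Include the individual values so that readers can see where neighbouring ranks are too close to separate.

Title the table as a ranking of RNA abundance, since that is what you measured, and hand its leading genes to the proteomics team as their first targets.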